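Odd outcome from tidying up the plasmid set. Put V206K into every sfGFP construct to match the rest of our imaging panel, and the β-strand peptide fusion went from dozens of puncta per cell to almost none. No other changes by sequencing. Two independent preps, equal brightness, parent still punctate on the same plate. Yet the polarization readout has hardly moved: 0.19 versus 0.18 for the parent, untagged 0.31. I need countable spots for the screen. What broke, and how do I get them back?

You most likely removed the weak GFP dimerization that was gathering small peptide assemblies into visible puncta. sfGFP has valine at 206, on the dimer interface, and lysine disrupts that contact. It is feeble between free molecules but adds up when an assembly displays many copies.

The polarization fits this. Homo-FRET reports neighbors within a few nanometers, so 0.19 against 0.31 suggests that the peptide still assembles, but into oligomers or thin fibrils that you can't resolve.

For the screen, go back to the V206 parent, with V206 in its matched controls. If you have to keep K206, I'd try these in order:

- Coexpress a tetramer carrying the same peptide at its N-terminus, to bridge the assemblies and recruit your fusion. Tetrameric Azami-Green suits spot counting, but will contribute to your green signal and polarization.
- Add a separate weak dimerization domain, such as a short coiled coil, to replace the lost bridging.
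- Use two or three tandem peptide copies to raise valency, checking for toxicity and single large clumps.
- Add an FKBP F36V domain and titrate AP20187 from about 1 to 100 nM for inducible bridging.

For a quick confirmation, run lysates on a native gel and image the GFP. The K206 fusion should run as larger species than untagged sfGFP.

Because the parent's spots depend partly on GFP contacts, some hits may disrupt only that bridging. Keep polarization as a counterscreen: losing spots at about 0.19 suggests dispersal into small assemblies, while a rise toward 0.31 suggests true disassembly.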